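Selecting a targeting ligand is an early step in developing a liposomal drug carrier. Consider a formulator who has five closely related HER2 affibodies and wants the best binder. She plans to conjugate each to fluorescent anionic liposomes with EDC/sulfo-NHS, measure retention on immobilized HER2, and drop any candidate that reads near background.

That cutoff could discard a good binder. Direct coupling can silence functional variants of a viral binding domain on anionic liposomes, even when relatives with identical lysines work. Whether affibodies share this weakness is unknown, so take the precaution. Give all five the same C-terminal Avi-tag, biotinylate with BirA, remove free biotin, and load them equally onto one batch of streptavidin liposomes. Before rejecting a directly coupled candidate, titrate its uncoupled form beside a working one in a HER2 ELISA. If both bind, keep the candidate and change the attachment.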